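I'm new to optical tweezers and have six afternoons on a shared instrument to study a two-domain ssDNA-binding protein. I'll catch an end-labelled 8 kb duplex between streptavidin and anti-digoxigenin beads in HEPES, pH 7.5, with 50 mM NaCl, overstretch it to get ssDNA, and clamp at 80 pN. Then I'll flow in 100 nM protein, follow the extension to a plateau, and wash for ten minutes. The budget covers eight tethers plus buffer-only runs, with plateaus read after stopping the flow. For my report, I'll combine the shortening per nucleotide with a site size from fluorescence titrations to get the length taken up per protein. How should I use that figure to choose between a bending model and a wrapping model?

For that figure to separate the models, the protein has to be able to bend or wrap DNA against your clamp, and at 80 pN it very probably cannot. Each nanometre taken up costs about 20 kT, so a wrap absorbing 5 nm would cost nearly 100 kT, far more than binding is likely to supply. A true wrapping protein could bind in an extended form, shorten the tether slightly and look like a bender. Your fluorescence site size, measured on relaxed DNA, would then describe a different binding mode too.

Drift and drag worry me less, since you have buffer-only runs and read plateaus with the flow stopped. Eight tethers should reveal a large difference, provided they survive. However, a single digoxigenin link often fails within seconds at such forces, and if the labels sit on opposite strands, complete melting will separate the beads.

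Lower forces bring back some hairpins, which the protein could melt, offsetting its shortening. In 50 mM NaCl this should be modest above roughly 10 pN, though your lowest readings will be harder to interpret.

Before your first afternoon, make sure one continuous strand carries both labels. That strand will bear the load, but its partner also needs accounting for, since melting base pairs need not detach it. Could the beads move closer without any DNA being bent? They could if protein tied the dangling partner to the loaded strand, because two springs side by side stretch less than one. Halving the load from 80 pN shortens typical ssDNA by roughly 0.05 nm per nucleotide, and the effect is larger at gentler forces, where the chain is softer. Such bridging is only a possibility for your protein, but its signal could be reproducible and easily mistaken for wrapping.

Use a construct nicked twice on the unlabelled strand, so that a brief overstretch releases the intervening segment, and check that what remains fits the expected polymer curve. Record plateaus at about 10, 15 and 25 pN before and after adding protein. Base your discussion of bending and wrapping on these true single strands alone, and leave the conformation undecided if you cannot make them in time.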